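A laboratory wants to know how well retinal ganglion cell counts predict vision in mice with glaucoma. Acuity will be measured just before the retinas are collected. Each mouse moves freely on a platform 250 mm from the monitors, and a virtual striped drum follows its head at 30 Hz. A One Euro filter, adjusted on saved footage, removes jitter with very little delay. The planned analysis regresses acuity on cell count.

What could compromise the regression before any cells are counted?

The display could agitate the mice. Moving the drum quickly magnifies stripes on one side, much like a looming threat. A startled movement then drives another shift and another startle. The One Euro filter permits this because it smooths least during fast motion. Acuity estimates could therefore reflect agitation as well as cell loss, by an unknown amount.

What should change while the animals can still be tested?

Replace that filter with a running mean of 20 head positions, applied only to the drum's center. Record head and center positions in live mice, including healthy controls, because saved footage cannot be startled. Increase the window until movements and shifts no longer set each other off. This check matters more than the starting value, which has not been established as optimal. Use one final window for every animal in the regression.

Does the added lag spoil the acuity values?

It costs little. The center trails by about 0.3 seconds, and spatial frequency error is at most roughly offset divided by screen distance. A 5 mm offset gives 2%, which disappears when the head rests.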